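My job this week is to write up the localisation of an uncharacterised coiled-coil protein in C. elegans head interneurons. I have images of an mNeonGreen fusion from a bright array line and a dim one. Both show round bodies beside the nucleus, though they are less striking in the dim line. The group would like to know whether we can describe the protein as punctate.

I cannot say yet, because mNeonGreen alone can produce nearly immobile foci in worm neuronal cell bodies, even though it is monomeric in vitro. They fade without vanishing at single copy, so neither our dim line nor a terminus swap excludes them. I will make a tag-only line matched for promoter, dose, cells and age. I will also compare near-native fusions to mNeonGreen and mEYFP (A206K), which is diffuse by itself. Evidence for the artefact is sparse, so I will let these decide, looking for bodies with both fusions and none with the tag alone.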